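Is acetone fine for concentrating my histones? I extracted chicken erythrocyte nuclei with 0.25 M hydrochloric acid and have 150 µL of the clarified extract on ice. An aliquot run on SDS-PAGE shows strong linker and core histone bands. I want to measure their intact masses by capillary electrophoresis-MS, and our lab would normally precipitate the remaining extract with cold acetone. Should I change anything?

Go ahead and add about eight volumes of cold acetone. Leave the tube overnight at −20 °C, spin, wash with acetone, and air-dry before redissolving.

Acetone becomes a concern when histones have been eluted from gels into basic SDS buffer. There it can lose H1 and create +98 Da satellites, the latter probably because base condenses acetone into products that react with protein. Those samples call for trichloroacetic acid. Your histones are in hydrochloric acid, and only the gel aliquot met SDS, so your normal procedure is appropriate.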